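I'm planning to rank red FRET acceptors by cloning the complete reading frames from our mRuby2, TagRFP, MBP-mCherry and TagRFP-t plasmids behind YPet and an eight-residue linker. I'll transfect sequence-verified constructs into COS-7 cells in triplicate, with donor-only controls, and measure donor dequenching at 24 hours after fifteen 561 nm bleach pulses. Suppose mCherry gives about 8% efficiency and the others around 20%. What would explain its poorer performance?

FRET efficiency depends on the sixth power of the distance between chromophores, so a comparison of acceptors is only fair when each sits in about the same position relative to the donor. Three of your source plasmids encode a fluorescent protein alone, but the complete reading frame of MBP-mCherry also encodes maltose-binding protein. Cloned as described, that construct will be YPet–linker–MBP–mCherry, with a folded protein of about 40 kDa, roughly 4 to 6 nm across, between donor and acceptor. Sequence verification would pass it, because it matches the design.

That inserted MBP is the most likely explanation for the 8%. Taking a Förster radius of roughly 5.5 to 6 nm, 20% efficiency corresponds to an effective separation of a little over 7 nm, and 8% to about 8.5 nm. MBP could readily add that much, with the exact amount depending on where its termini lie and how the domains pack.

You might also wonder about mCherry's slightly longer flexible amino terminus, which effectively adds four residues to the linker. Because those residues coil, they should add only a few tenths of a nanometre on average. That could cost a few percentage points, but is unlikely to cut efficiency by more than half. Nor would mCherry's spectrum predict such a deficit, since its absorption overlaps well with YPet emission.

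The result therefore wouldn't show that mCherry is a poorer acceptor. Amplify only the mCherry coding sequence, place it directly after the same eight-residue linker, and repeat the comparison. I would expect its efficiency to rise substantially towards the others, although its final rank has to come from that matched construct.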